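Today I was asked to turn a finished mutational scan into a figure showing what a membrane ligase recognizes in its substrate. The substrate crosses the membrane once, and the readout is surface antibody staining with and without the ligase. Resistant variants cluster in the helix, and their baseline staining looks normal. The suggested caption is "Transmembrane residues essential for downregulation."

"Essential" goes beyond what I have. Every variant both loses a side chain and gains one, and the gain alone could cause resistance, however similar the chemistry. To separate these explanations, I need the substrate with its whole hydrophobic core rebuilt as polyvaline of matching length. Boundary anchors, neighboring regions and tail lysines stay. Provided it reaches the surface normally, I will stain it beside wild type, with and without ligase. Normal removal would make the replaced residues dispensable, whereas resistance would support a requirement. For now, my caption will read "Substitutions incompatible with downregulation."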